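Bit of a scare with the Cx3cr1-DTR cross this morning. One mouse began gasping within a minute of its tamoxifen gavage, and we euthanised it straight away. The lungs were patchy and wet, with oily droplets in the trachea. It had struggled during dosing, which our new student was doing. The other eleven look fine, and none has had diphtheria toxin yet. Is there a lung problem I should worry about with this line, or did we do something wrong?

This was almost certainly a gavage accident, with oil entering the airway. Struggling, gasping within a minute and oily droplets in the trachea are the classic picture. Neither the genotype nor tamoxifen itself would explain that, and there's been no toxin to trigger depletion. It happens even to experienced people, and euthanising immediately was right.

Check the other eleven again today, then daily with weights through dosing and for a few days afterwards. Laboured breathing, hunching, neck swelling or marked weight loss warrants a prompt call to the vet, since minor aspiration or oesophageal injury can show up late. Otherwise, carry on, and report the death through your facility's usual procedure.

Have someone experienced give the next doses while the student practises restraint, then supervised saline gavage. They need a firm scruff with the head and body in line, and a ball-tipped or flexible needle, usually 20 to 22 gauge, measured from mouth to last rib. It should slide down without pressure. Keep the volume around 100 to 200 microlitres, deliver slowly, and finish before withdrawing. Wiping oil off the tip first also helps.

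The most useful rule for the student is that any struggling or resistance means taking the needle out and letting the mouse settle. They're probably shaken, so tell them that this is a fixable handling problem.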